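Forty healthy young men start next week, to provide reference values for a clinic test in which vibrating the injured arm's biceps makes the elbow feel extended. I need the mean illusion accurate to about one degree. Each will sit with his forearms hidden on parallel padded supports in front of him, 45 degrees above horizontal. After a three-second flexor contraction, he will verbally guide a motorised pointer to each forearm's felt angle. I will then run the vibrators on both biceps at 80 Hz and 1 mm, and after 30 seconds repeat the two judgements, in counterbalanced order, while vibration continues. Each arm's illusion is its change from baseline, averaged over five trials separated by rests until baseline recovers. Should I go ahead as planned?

One degree is a demanding target, so sampling error comes first. With forty men, the 95% margin is about a third of the standard deviation between them. A spread of three degrees gives roughly one degree, and a spread of four gives 1.3. Averaging five trials helps, so the sample is reasonable, provided we are measuring the right quantity.

Muscle history could shift that quantity, because slack in spindle fibres alters both resting discharge and sensitivity to vibration. The flexor contraction takes up that slack consistently, however, and resting until baseline recovers limits carryover. A steady bias in reading the pointer should subtract out, while verbal guidance avoids movements that would disturb the spindles.

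The remaining difficulty is that the clinic vibrates one arm, whereas we would vibrate both. Treating those as equivalent assumes that each elbow is sensed independently. Yet the brain also uses the difference between the arms' signals, particularly when the forearms are side by side in front of the body. Vibrating one biceps creates a mismatch, with the quiet arm providing a reference. Vibrating both raises the signals together, so that comparison says the forearms are still aligned. Any part of the illusion that depends on the mismatch would disappear, while any reinforcement between the arms would be added.

Judging each forearm with a pointer avoids the outright cancellation we would get from arm matching, but it cannot remove an interaction within the nervous system. Nor would counterbalancing reveal it, since every trial is bilateral. If the illusion were ten degrees, an interaction of just 20% would be twice our tolerance, however consistent the results looked.

We should change the protocol before next week and vibrate one biceps at a time, counterbalancing sides, with the other arm resting as it will in the clinic. The size and direction of the bilateral bias are uncertain, but the risk that it exceeds one degree is too high for reference values.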